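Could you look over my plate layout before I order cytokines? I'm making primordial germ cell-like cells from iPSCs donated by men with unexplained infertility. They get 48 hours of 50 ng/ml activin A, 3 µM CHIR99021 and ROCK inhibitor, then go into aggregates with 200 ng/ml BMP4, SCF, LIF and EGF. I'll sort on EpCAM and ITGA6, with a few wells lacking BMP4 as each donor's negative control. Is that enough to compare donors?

Yes, keep that layout. I would change it if your preinduction combined BMP4 with the WNT agonist, because some lines then do best without further BMP4, and the supposed negatives become a candidate working condition. Yours pairs CHIR99021 with activin A, so aggregation is their first dose of BMP4.

Use 200 ng/ml and set gates against each donor's BMP4-free wells. Across independent runs, compare the double-positive percentage and the number of double-positive cells per aggregate on the same day. Confirm the sorted population by SOX17 and TFAP2C staining.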